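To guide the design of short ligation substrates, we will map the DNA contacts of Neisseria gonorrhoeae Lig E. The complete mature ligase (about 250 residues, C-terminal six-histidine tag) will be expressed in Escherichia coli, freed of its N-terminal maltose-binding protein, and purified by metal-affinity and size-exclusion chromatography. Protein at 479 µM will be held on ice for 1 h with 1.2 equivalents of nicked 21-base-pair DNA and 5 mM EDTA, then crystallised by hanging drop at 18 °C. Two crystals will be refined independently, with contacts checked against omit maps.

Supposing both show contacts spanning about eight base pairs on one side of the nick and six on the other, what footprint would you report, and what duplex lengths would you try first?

Several components accompany Lig E into the drop, and each could shape the contacts seen. Maltose-binding protein has been removed, and size exclusion clears imidazole, but the histidine tag remains on the C-terminal domain, which helps grip DNA. To falsify the footprint, it would have to displace that domain or bind DNA itself. Six terminal histidines are usually disordered, and EDTA sequesters stray nickel that might bridge them. Contacts extending well along both sides of the nick also argue against a misfolded or obstructed enzyme.

EDTA withholds the magnesium needed for sealing, which can also alter local geometry at the nick. That matters for catalytic detail but is unlikely to shift contacts several base pairs away. The hour on ice favours annealing, and DNA in slight excess at these concentrations should saturate the protein. Precipitant and lattice packing could favour a marginal contact in both crystals, but would probably move a boundary by only a base pair or so. With a roughly central nick, the duplex extends beyond both boundaries, so its ends are not defining the footprint.

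The practical risk comes when the substrate is shortened. A nicked 14-base-pair duplex contains strands of only eight and six nucleotides, which may anneal poorly at assay concentrations and temperatures despite stacking across the nick. Weak ligation could then reflect melting even though every contact is available.

The footprint to report is about 14 base pairs, slightly asymmetric at eight plus six, with the 3′-hydroxyl and 5′-phosphate sides identified from the model. Sensible first substrates are 18 base pairs (ten plus eight) and 20 (eleven plus nine), with the original 21 as reference, followed by 16 and 14 to find the lower limit. These should retain the same orientation, carry a 5′-phosphate and reasonably GC-rich arms, and be assayed with magnesium and ATP at about 18 to 25 °C.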